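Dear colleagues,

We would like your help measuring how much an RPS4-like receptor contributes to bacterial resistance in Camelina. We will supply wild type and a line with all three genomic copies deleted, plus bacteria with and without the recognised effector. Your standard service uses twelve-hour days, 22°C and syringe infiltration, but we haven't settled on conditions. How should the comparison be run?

Thanks for the request. The obvious worry in a polyploid is a surviving copy, but you have deleted all three.

What remains is that you'll infer one part's importance from whether the whole system still succeeds. An unrelated route can preserve that success, and whether it does may depend on a routine setting. Bacteria lacking their transferrin receptor, for instance, can grow on transferrin when iron chelator is low, probably by scavenging released iron, and fail when it's raised. If a different immune receptor is helping in our chamber, we would underestimate yours.

Temperature is the setting we'd examine. In Columbia Arabidopsis, losing RPS4 can have no visible effect at 22°C and cause full susceptibility at 24°C, partly because that accession's SNC1 gene compensates when cooler. The evidence across labs is mixed, and we can only suspect something similar in Camelina.

We propose growing and infecting both genotypes at 22°C and 24°C, with both strains and identical light and humidity. We'll calculate protection as the drop in mean log count caused by the effector. Equal, strong protection would prompt a slightly warmer test, while none in wild type would suggest excess heat or a failed assay. We'll then repeat any genotype difference at a temperature where wild type still resists.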